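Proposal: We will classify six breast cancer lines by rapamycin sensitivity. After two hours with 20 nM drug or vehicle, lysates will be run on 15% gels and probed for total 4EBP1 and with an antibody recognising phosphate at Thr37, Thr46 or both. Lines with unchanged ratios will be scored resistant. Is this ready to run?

Review: The score merges distinguishable states, and states moving oppositely subtract from each other. A crawling worm's total bending can likewise look constant while turning gives way to undulation.

Here rapamycin can deplete doubly phosphorylated 4EBP1 while the single form accumulates and still binds. Evidence across lines is thin, but you risk calling a responsive line resistant.

A flat band cannot support that label, so please revise. Grow vehicle cultures in light SILAC medium and treated cultures in heavy, mix equal protein, and digest 100–200 µg, keeping both sites on one peptide. Capture it with your present antibody. By mass spectrometry, obtain separate heavy/light ratios for the single and double forms, correct for total 4EBP1, and score the lines on those.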